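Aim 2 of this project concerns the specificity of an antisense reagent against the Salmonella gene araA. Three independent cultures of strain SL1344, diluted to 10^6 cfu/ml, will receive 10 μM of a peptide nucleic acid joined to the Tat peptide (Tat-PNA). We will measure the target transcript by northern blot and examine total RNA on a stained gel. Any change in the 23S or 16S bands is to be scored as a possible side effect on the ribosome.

Choice of extraction. All samples will be extracted with lysozyme, RLT buffer and column cleanup. Under these treatment conditions, hot formamide extraction gives a pronounced shift of the 23S and 16S bands, even after a column, whereas lysozyme and RLT give normal bands. With formamide, we would therefore score a side effect that depends on the prep. Its good performance on untreated cells gives no warning of this.

Controls. Each culture will supply four arms: targeting conjugate, scrambled conjugate at the same dose, free Tat and water. Both conjugates produce the formamide shift, while free Tat and water do not, so extraction quality will be judged on the conjugate lanes.

Procedure.

1. We will treat 4–5 × 10^6 cfu per arm for 15 minutes.
2. We will add RNAprotect Bacteria, leave it for 10 minutes at room temperature, and pellet at 21,100 × g for 20 minutes at 4°C.
3. Pellets will be incubated in TE, pH 8.0, with 0.5 mg/ml lysozyme for 5 minutes at room temperature, with three 5-second vortex pulses.
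4. We will add 3.5 volumes of RLT, bring ethanol to 60%, and purify on miRNeasy columns.
5. We will run 60–100 ng on 6% polyacrylamide with 7 M urea in 1× TBE and stain with SYBR Gold.

Neither lysozyme nor RLT will be omitted. It is unsettled whether gentle lysis or the guanidinium in RLT prevents the shift, and the complete procedure works in either case.

Scoring. Each conjugate lane will be compared with the water and free Tat lanes from the same culture, and we expect the rRNA bands to align. Both the ribosomal score and the araA northern blot will come from these lysozyme and RLT preparations.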